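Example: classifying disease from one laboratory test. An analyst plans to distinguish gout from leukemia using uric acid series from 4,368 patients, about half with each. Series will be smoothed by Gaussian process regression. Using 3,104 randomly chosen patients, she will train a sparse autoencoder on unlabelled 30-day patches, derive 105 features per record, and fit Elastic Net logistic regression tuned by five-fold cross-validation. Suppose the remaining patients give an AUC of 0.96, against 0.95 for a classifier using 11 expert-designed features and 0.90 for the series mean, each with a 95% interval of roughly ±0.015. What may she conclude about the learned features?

My first thought is whether 105 features give the classifier room to fit chance patterns. With about 1,550 training patients per disease, there are roughly 15 per feature in each class, and Elastic Net shrinks the coefficients further. More decisively, the AUC comes from 1,264 patients used to train neither the autoencoder nor the classifier. Fitting training noise would lower that score, so it cannot explain the 0.96.

Next I weigh the gaps. The 0.06 advantage over the series mean is large beside intervals of ±0.015. The 0.01 advantage over the expert features is small, and these intervals don't establish it. A paired comparison on the same patients could sharpen that estimate.

I think she may conclude that features learned without diagnostic labels distinguish gout from leukemia very well in held-out patients from this population, perform about as well as the expert-designed features, and capture useful information beyond average uric acid. She hasn't shown that they beat the expert features. The extra information may reflect treatment and testing patterns as well as disease biology, so use before diagnosis or at another hospital is a separate question.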